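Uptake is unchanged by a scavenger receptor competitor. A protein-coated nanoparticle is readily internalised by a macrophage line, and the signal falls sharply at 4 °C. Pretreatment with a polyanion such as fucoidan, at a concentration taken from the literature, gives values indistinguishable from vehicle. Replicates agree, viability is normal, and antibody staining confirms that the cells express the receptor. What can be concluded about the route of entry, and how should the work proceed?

Uptake appears energy dependent, but the route remains open. Scavenger receptors cannot yet be excluded, since staining establishes only expression and blockade may have failed or been masked.

The first possibility is ineffective competition, because fucoidan varies between lots and multivalent particles are hard to displace. Test labelled acetylated LDL, at about 5 µg/mL, alongside the particles against 10 to 500 µg/mL fucoidan, extending to 2.5 mg/mL if needed and tolerated. Pretreat for 30 minutes and keep it present throughout. Use a low particle dose for 30 to 60 minutes to avoid saturation. If acetylated LDL is not blocked, change the lot or use polyinosinic acid, with polycytidylic acid as its control.

The second is masking. Saturating fucoidan can increase uptake of bare PEGylated polymersomes in RAW 264.7 cells. Other systems may differ, so titrate on bare and coated particles in serum-free medium, normalising each to its own vehicle. If bare uptake rises while coated stays flat, enhancement may be cancelling blockade, so test the receptor with a blocking antibody or knockdown.

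If the control is blocked and neither particle responds, the coating probably engages another receptor. Compare serum-free, heat-inactivated and untreated serum conditions to reveal opsonin involvement, then block the likeliest candidates, such as Fc receptors or CD11b, with isotype controls. Receptors can also compensate for each other, so test each blocker with and without fucoidan.

If nothing competes, try 25 to 50 µM EIPA for macropinocytosis and 2 µM cytochalasin D for actin dependence, checking viability. Confirm internalisation by imaging or surface quenching, and verify any candidate receptor by knockdown before naming it as the route.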